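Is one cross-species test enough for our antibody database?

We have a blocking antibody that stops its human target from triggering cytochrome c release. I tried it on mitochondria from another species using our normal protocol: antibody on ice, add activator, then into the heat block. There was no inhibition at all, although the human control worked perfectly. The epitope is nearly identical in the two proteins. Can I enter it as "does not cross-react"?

Enter it as inconclusive, then repeat with the antibody pre-incubation at assay temperature, before the activator goes in.

Ice may allow enough binding to the human protein while leaving a slower ortholog mostly free. The heat block comes too late, because activation is then under way and can destroy a conformational epitope. Similar sequences don't guarantee similar binding rates, since a neighboring loop might have to move first.

Run both species on ice and at assay temperature in parallel. For membrane fractions, try 0.1 mg/mL antibody for 30 minutes at 30 °C. Sample each tube for a native gel shift, then add activator. Keep equally warmed tubes without activator, with and without antibody, to catch release caused by heat. Don't use this approach if your material deteriorates when warm.

Look for binding and inhibition rising together. If the block is partial, extend the time until binding levels off, then add more antibody. Put the temperature in your database entry.

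The evidence for this rescue is narrow, but the comparison is a cheap way to check your own antibody.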